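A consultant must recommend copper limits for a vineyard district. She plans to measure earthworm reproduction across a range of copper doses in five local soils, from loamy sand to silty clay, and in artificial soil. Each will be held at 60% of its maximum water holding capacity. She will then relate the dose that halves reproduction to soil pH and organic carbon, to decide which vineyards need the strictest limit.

**What could distort her limits?**

Drought could masquerade as copper sensitivity. The 40–60% rule suits artificial soil, but fine pores hold water tightly, so her silty clay could be near −1,600 hPa, dry enough to halt breeding.

**What should she do instead?**

She should measure each soil's water retention curve and wet it to the artificial soil's matric potential at 55% of capacity, about −40 hPa (pF 1.6). Natural soils may need 65–80%.

**How can she check this?**

The target is no proven optimum, so she should take tensiometer readings and compare control reproduction before deriving limits.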